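Guide RNAs made from the popular U6 promoter mostly remain in the nucleus. Their partner, the RNA-cutting enzyme Cas13, may be waiting in the cytoplasm, so a sound guide can be rejected as a poor design.

The chaperone Hsc70 has the reverse trouble. Without its import carrier, it stays largely in the cytoplasm, and overproducing it fails to quiet a reporter of its nuclear target. In both cases, bad placement masquerades as incapacity.

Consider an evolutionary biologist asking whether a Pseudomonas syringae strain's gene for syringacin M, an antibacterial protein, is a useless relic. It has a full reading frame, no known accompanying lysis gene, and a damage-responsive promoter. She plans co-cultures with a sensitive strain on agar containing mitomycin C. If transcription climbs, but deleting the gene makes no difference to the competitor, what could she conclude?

She too would have evidence of synthesis and none of arrival. Her barrier is the bacterial envelope rather than the nuclear one. Even functional syringacin M gives this result, probably because it remains inside, so calling it a relic would be unjustified.

A fair test needs release, which for this protein comes with drying rather than induction alone. She should grow the mixtures on filter discs on calcium overlay plates for 16 hours at 28°C, dry them for four hours at 33% humidity, and regrow them unrinsed on fresh plates until hour 48. Fewer competitors beside the producer than beside the equally dried deletion mutant would show that the gene still works.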